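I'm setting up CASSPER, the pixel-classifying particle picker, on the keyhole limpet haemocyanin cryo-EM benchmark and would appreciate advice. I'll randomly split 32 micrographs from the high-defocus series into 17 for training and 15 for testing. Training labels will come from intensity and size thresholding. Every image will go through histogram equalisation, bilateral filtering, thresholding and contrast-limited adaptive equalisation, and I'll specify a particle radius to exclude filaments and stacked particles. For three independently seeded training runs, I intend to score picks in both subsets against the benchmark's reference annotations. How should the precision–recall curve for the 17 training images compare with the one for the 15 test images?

Let's start with what differs between our two subsets. They share a specimen, a defocus series, preprocessing and a radius filter, and we split them at random. The only systematic difference is that the network has seen one set.

Could it memorise those 17 images? To open a large gap, it would have to rely on image-specific noise, yet each micrograph supplies many examples of a large, distinctive particle. We also train on threshold-derived labels and score against separate annotations, so memorising the labels' quirks earns little credit. Any disagreement between labels and reference, such as valid particles left unannotated, should lower both curves alike.

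We might also worry that a picker trained at high defocus will struggle with fainter images taken closer to focus. That could matter later, but none of our 15 test images comes from that series, so it cannot separate these curves.

We should therefore expect the two precision–recall curves to lie close together across all three seeds, perhaps with a slight training advantage. With so few micrographs, they could cross, or the test curve could edge ahead by chance. Their agreement would support generalisation to unseen high-defocus images of this specimen.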